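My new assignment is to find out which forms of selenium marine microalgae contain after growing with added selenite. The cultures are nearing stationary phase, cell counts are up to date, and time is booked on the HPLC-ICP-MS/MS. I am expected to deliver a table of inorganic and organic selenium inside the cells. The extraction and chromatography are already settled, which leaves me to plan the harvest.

Anything left outside the cells will be extracted along with their contents. Saline would deal with most trapped medium, but surface-bound selenite could stay and inflate my intracellular figure. I need phosphate in every wash, where it probably competes for the binding sites.

I'll use ice-cold 0.6 M NaCl, 2.4 mM NaHCO₃ and 25 mM sodium phosphate at pH 7.5, free of calcium and magnesium to prevent precipitation. Filters can carry extra selenite through, so I'll pellet the cells at 5,700 × g for 20 minutes. Three resuspensions follow, each spun at 3,800 × g for 10 minutes, with all spins at 4 °C. The pellets then go directly into liquid nitrogen.

I can't assume this suits every species. I'll give portions of one pooled culture one, two or three washes, with or without phosphate, and compare their extracts per cell, since bound selenite may never appear in a rinse. Selenite, checked by standard addition, should plateau with the organic peaks intact. My table will call whatever persists putative, wash-resistant selenite.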